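It is easy to read rapid decay in serum as proof that an aptamer, a short target-binding nucleic acid, is too fragile for use. But human sera differ greatly in the enzymes that destroy such molecules, and the same candidate may pass comfortably in another donor's serum.

It is equally easy to treat the antifungal strength of lactoferrin as a constant of that milk protein. Dairy powder can far outperform pure, intact material of similar iron-binding capacity, probably because it contains active fragments. In both cases, a number that seems to describe a substance depends on an unspecified property of one supply.

**Worked case**

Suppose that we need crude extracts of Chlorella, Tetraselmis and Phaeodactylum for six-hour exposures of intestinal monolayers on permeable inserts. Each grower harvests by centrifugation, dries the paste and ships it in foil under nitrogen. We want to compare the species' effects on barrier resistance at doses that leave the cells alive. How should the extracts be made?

Three production lines are being compared along with three organisms. Whatever a process leaves behind enters the assay unannounced, and its effects are recorded under the ingredient's name. The viability limit resembles the stability test, with a verdict that may turn on the source. Medium dried onto the paste resembles the fragments, since it is weighed out with the product. Direct homogenisation could therefore make a harmless species appear to damage the barrier.

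Here the unwanted material can be separated easily, provided that the algae are still whole. Much of the apparent toxicity of dried microalgae can wash off, although salts are only the suspected agent. Suspend each powder gently at 10% w/v in isotonic medium, pellet at the lowest effective speed, and repeat. Resuspend to the original volume, bead-homogenise at 4°C, and clear at 200 × g for 10 minutes. Titrate washed extract, unwashed extract and saved washes for six hours. Wash again if the last wash is toxic, and work at about half the washed extract's limit.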